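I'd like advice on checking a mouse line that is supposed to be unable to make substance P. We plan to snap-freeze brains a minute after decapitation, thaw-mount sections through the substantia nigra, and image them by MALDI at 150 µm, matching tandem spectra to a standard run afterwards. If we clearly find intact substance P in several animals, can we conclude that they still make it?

An unrelated ion of the same mass is the usual objection, and your tandem spectra answer it.

Your preparation does leave enzymes able to work on the analyte, which lowers the intact form and raises its fragments. In brain this happens despite freezing at one minute, so measuring amounts of labile neuropeptides calls for stabilizing the fresh tissue at 95 °C first. You will probably lose some substance P.

But that loss matters only if your conclusion rests on how much you see, or on seeing nothing. Yours rests on finding it, and peptidases cannot create substance P in an animal that lacks its precursor. Go ahead with snap-freezing, and report a confirmed signal as evidence that these mice are not complete knockouts.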